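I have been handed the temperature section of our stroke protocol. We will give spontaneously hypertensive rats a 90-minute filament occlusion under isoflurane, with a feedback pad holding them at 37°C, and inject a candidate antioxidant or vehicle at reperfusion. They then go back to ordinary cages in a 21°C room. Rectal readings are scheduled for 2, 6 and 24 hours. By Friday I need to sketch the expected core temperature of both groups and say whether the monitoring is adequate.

My first thought is a flat line drifting up into fever, since isoflurane clears quickly. But the pad only helps while the rat is on it. Anesthesia opens skin vessels and suppresses heat production, and regulation can stay impaired after waking. In that room I should expect a drop of 2–3°C, with vehicle as well as drug.

So I will start both curves at 37°C, take them down to about 34.5°C around 45 minutes after waking, and bring them back over a few hours, marking the return as approximate. The group means should be slightly shallower, because rats bottom out at different times.

Will stroke fever cancel this? I cannot count on it. Even with warming, this strain tends to run at only 37–38°C after filament occlusion. Fever can follow hypothalamic ischemia, which depends on the filament and occlusion time, so I need evidence from our preparation before drawing any.

Our first rectal reading could miss the whole trough. I will propose these changes.

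1. We will pilot recovery in sham and stroke rats, with implanted loggers reading every five minutes.
2. We will record air temperature beside the cages.
3. We will set each cage half over a 37°C mat for about six hours, letting the rat choose its spot.
4. We will compare each rat's minimum, time to minimum and time below 36°C across treatments. Absolute values matter too, since matching groups could both be cold.
5. We will log through 24 hours and extend warming if needed, because an occasional rat slips below 35°C afterward.

Cooling protects the brain and might amplify the antioxidant's effect, so any benefit must hold at measured normal temperature. My sketch rests on limited evidence from rats without stroke, and I will label it a prediction for the pilot to check.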